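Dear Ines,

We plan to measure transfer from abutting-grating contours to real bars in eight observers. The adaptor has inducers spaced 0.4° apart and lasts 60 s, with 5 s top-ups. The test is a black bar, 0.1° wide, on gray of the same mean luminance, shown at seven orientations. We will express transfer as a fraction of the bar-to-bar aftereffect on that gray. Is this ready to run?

Dear Paul,

Not quite. Between adaptation and test you change two things, the figure and the field around it, but you intend to credit the result to the figure alone. A change of field can itself weaken an aftereffect, even with average brightness held constant. The reason is unsettled, though adaptation may be tied to the setting in which it occurs.

Your numerator goes from stripes to gray, while your denominator goes from gray to gray. Only the numerator pays the penalty, so the fraction will tend to understate transfer, and a value near zero could be mistaken for separate mechanisms.

Gray can hide this transfer, so build the main test from the adaptor's background. Use the same lines at the same 0.4° spacing, without offsets and shifted by 0.2°, with the bar drawn over them. To control for intersections, add a version with a clear strip about 0.5° wide around the bar, jittering the line ends by up to 0.3°. Keep gray as one mismatched comparison, and add short orthogonal lines as another, equating total line length between the two short-line versions. Counterbalance the adaptation blocks, subtract each background's own unadapted baseline, and compare matched with mismatched aftereffects within observers.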